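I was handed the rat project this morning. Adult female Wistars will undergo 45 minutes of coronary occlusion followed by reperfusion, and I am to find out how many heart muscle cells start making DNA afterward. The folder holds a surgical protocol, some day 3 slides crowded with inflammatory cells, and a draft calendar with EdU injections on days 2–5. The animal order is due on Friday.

That calendar follows the inflammation, and brief pulses will miss myocytes that replicate later. In permanently ligated adult male FVB/NJ mice, labeling peaks around days 12–15, at only about 0.5% of border and 2% of infarct myocyte nuclei. Week one yields a tenth as much or less. But that timing is thinly supported, and reperfused rats might respond sooner. I'll pilot staggered four-day windows across three weeks, holding dose and harvest delay constant, and count thousands of confirmed myocyte nuclei per zone. Then I'll choose the main cohort's dates.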